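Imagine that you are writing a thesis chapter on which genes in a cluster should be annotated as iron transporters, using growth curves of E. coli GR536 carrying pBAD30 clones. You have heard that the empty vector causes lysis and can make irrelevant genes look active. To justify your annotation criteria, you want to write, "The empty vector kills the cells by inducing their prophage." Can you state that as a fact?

Your sentence needs the word "likely". You can say outright that the intact cloning site, together with one or both host resistance cassettes, promotes phage production and lysis, and that an unrelated insert can reduce the lysis. Prophage induction is the probable cause of death, and the molecular mechanism is unknown.

Your criteria hold regardless. So present induction as the likely explanation, and annotate only genes whose clones outgrow both the plasmid-free host and an unrelated-insert control specifically under iron restriction, with transport confirmed by uptake measurements.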